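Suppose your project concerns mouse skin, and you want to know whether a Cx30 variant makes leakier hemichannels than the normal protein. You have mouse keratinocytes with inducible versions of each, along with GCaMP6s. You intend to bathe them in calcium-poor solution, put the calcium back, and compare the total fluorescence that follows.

Ask yourselves where that light will come from. Keratinocytes can answer twice, with a spike inside twenty seconds and then a long swell cresting two or three minutes in. The spike is probably entry through the channels. The swell may be the cell amplifying that entry from its stores, and it accounts for most of your total.

So stripping out extra calcium to open more channels can backfire. At 20 µM you may lose the swell altogether, and two different proteins could look much alike. Support for this is narrow and concerns Cx26, so find the limit in your own cells. Try several levels around 60 µM, for fifteen minutes each, with and without 100 µM flufenamic acid. Take the one that keeps the swell and gives the clearest block, and use it for both genotypes.

Then raise calcium to 2 mM, film for ten minutes, and finish with 0.4 µM ionomycin. Subtract baseline, divide by the ionomycin peak rise, and integrate up to the ionomycin addition. Remember that twice the area need not mean twice the leak.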